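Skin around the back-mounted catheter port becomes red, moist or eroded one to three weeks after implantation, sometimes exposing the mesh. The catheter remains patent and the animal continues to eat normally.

The likeliest cause is pressure or rubbing from the port, often with secondary local infection. Patency and normal eating suggest the problem is still local, but exposed mesh should be considered contaminated and rarely heals over.

Have the vet look promptly. For redness or shallow erosion, clip the hair, clean daily with 0.05% chlorhexidine, dry the site, give analgesia and reduce tether pull. Expect improvement within three to five days. Pus, odor or swelling points to infection of the pocket and calls for culture and systemic antibiotics, although these seldom clear colonized mesh. Exposed mesh usually means removing or relocating the port, or euthanasia if that isn't feasible. Weight loss or lethargy needs attention the same day.

The pattern helps identify the cause. Damage over the mesh edge suggests a tight pocket, while damage that starts with tethering suggests a stiff swivel or poor counterbalance. Wetness that appears during a saline flush indicates a leak, which a patent catheter can still have. Scratches or bites suggest hind claws or cage mates.

For the next surgeries, use a sterile implant with soft, rounded mesh, lying flat in a roomy pocket beneath the full skin thickness. Bring the port through its own small opening, away from the incision, close without tension, and allow a week before tethering. Check that the port clears the food hopper, too.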